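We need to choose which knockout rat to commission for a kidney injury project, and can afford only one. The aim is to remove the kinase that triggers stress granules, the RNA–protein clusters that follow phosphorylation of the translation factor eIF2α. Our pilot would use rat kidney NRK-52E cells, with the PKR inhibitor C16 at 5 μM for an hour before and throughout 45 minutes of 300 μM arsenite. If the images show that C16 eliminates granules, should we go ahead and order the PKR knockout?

Hold the order until you have measured eIF2α phosphorylation and removed PKR genetically in the cultured cells. In NRK-52E, 5 μM C16 blocks arsenite-induced granules without reducing that phosphorylation. It also moves the RNA-binding proteins HuR and TIA-1 from nucleus to cytoplasm. You should therefore expect empty images, and they won't tell you which gene to delete.

Expand the pilot to four groups: vehicle, C16 only, arsenite only, and C16 with arsenite. Keep your doses and schedule. The arsenite-only group is a suitable positive control for granules.

Collect a lysate and a coverslip from each group at the same moment. Probe the lysates for phospho-eIF2α, normalized to total eIF2α. The comparison that counts most is arsenite with and without the drug.

On the coverslips, score granules by staining the cells' own YB-1, a mostly cytoplasmic granule protein. Stain HuR too, with a DNA dye to outline nuclei. Divide its mean intensity in the nucleus by its mean in the cytoplasm. Compare C16 only with vehicle, and the combination with arsenite only. A lower ratio means HuR has relocated.

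If granules are gone and phosphorylation is intact, as expected here, reduced eIF2α signaling is not the explanation, regardless of the HuR result. You can next try less C16, provided it still inhibits PKR, or go straight to depletion, although neither is guaranteed to sidestep the effect. If both readouts drop, PKR is a candidate awaiting genetic confirmation. If granules appear normally, apply your ordinary controls and log any HuR shift as a drug side effect.

For the genetic test, knock down or knock out PKR, verify that the protein is depleted, and repeat the arsenite exposure without C16 beside control cells. Commission the PKR rat if losing PKR lowers both phosphorylation and granules. Otherwise, keep the money and test the other eIF2α kinases in culture.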